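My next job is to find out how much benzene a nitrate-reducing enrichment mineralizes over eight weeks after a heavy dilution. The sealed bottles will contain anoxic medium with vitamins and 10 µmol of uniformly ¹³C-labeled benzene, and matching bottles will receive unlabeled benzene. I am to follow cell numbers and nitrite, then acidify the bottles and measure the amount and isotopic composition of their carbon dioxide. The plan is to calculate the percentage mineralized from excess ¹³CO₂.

My first thought is that dilute cultures can look busy without touching benzene. One enrichment in vitamin-supplemented medium grows and makes around 0.5 mM nitrite before degradation starts, so I would distrust a figure derived from cells or nitrite.

But my figure will come from the label, and benzene is the only compound enriched in ¹³C. Oxidizing anything else releases carbon at about natural abundance, which the unlabeled bottles account for. The identity of any early donor makes no difference to this calculation.

I will determine total inorganic carbon after acidification, including both the gas and what remains dissolved. Multiplying that amount by the difference in ¹³C atom fraction between labeled and unlabeled bottles gives the excess ¹³C. Dividing by six gives benzene equivalents mineralized, with a small correction for the stated isotopic purity.

With essentially complete labeling, an excess of 24 µmol would mean 4 µmol of benzene, or 40% of my addition. I will use the isotope calculation as planned and report the result as percentage mineralized.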